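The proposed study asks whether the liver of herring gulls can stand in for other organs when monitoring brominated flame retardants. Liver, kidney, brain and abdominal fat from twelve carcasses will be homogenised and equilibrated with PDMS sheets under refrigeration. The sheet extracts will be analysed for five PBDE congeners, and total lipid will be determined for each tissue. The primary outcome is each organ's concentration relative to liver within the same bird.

Concentrations will be adjusted for lipid absorbed by the sheets, which carries PBDEs into the extract. Total tissue lipid will not set the adjustment. In chilled marine mammal homogenates, brain gives roughly half the weight gain of kidney despite being fattier, and we expect to have to allow for organ differences in gulls too.

Every sheet will be weighed on a microbalance when clean and dry, and again after exposure, wiping, a brief water rinse and drying. A pilot with triplicate sheets and blanks per organ will decide the calculation.

If gains exceed weighing noise and match blank-subtracted extractable lipid, we will use each sheet's fractional gain, f, in C = A / [m(1 + Kf)]. Here A is the blank-corrected amount, m the starting mass and K the congener's lipid/PDMS partition coefficient.

If the gains are lipid but noise dominates individual values, we will use organ means.

If the gains exceed the extractable lipid, we will revise the cleaning and drying and repeat the pilot before calculating any ratios to liver.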